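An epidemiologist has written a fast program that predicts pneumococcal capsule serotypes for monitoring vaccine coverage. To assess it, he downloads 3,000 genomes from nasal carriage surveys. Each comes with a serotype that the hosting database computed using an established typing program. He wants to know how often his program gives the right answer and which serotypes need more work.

Each genome has a stored call S and his program's call N. But S came from a particular version, settings and input type. Running the established program himself yields a third call, L, which need not equal S.

It follows that his apparent errors have two parts:

count(N ≠ S) = count(N ≠ S and L = S) + count(N ≠ S and L ≠ S).

In the last term, the established program contradicts itself. That term can dominate when a new tool is good, because a pipeline difference can affect a whole lineage at once. He must therefore generate L for every genome and group conflicts by alternative serotype, setting mixtures aside. Limited Salmonella experience cannot predict the pneumococcal rate.

Which call should stand? Serotype follows the capsule locus, which relatives can exchange, so the nearest core genome reference's name cannot decide. He should build capsule gene trees with confirmed references and undisputed isolates, and separately cluster core alleles and gene content. Where these support L, he relabels. He then reports concordance with and without unresolved groups, seeking antisera confirmation where possible.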